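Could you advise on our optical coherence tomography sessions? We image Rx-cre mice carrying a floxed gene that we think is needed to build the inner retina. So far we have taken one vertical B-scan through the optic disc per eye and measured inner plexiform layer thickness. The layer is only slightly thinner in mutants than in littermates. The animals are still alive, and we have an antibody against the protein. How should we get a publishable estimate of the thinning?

Each thickness reading comes from tissue built by many progenitors, and only some may have lost your gene. Rx-cre can recombine fully on the nasal side while leaving a mosaic elsewhere. Your vertical scan crosses dorsal and ventral retina, where undeleted cells could preserve much of the layer.

1. Rescan horizontally through the disc, noting which eye you are imaging so that you can identify the nasal end.
2. Measure at fixed distances from the disc in both genotypes, keeping nasal and temporal values apart.
3. At sacrifice, mark each eye's orientation before removal and stain one as a wholemount with your antibody. The nasal bias rests on qualitative evidence from a single colony, so let your own staining define the fully deleted region.
4. Present thickness in that region as the main result. Show the others too, because indirect thinning need not follow local deletion.
5. Section the second eye nasotemporally and co-stain for your protein and inner retinal cell markers. In types that normally express it in adults, labelled cells have escaped recombination.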